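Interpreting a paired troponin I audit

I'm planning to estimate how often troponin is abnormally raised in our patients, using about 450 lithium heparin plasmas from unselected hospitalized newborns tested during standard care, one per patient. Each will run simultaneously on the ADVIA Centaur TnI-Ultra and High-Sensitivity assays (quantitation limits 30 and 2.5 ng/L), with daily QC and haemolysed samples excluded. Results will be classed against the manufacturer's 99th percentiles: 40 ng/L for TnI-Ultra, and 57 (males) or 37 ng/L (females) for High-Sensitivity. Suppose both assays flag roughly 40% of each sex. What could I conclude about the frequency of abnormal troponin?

You could conclude that about 40% of these newborns exceed the manufacturer's adult cutoffs, but not that 40% have abnormal troponin.

A 99th percentile defines abnormality only for people resembling its reference population, and these limits come from healthy adults. Healthy newborns commonly have troponin I above adult limits, with values falling over the first weeks to months. Swapping the manufacturer's figures for independently derived adult ones would shift the percentage but leave the age mismatch, which could account for much of your 40%. Agreement between the assays does not help, because both measure the same protein against adult limits. Some of these babies may have real myocardial injury, but this classification cannot separate them from those with normal neonatal elevations.

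Report the concentrations by postnatal age and gestation, and use the pairs to assess agreement between methods. To estimate how often troponin is abnormal, reclassify against neonatal reference limits specific to each assay, establishing them in healthy newborns of comparable age if none are suitable.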